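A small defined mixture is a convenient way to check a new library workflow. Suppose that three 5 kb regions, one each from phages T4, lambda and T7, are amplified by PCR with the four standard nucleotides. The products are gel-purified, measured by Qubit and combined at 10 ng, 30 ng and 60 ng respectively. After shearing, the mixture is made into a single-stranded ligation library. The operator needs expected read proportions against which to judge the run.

Divide each mass by the total, giving 10%, 30% and 60%, and compare the mapped proportions directly with these values.

DNA extracted from wild-type T4 particles would need more care. Its glucosylated hydroxymethylcytosines appear to lower Qubit readings about threefold, so it is overloaded and takes around two to three and a half times its nominal share in ligation libraries, although multiple displacement amplification severely depletes it. PCR with standard nucleotides, however, produces ordinary cytosines whatever the template. All three products are unmodified, and their Qubit masses need no correction.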